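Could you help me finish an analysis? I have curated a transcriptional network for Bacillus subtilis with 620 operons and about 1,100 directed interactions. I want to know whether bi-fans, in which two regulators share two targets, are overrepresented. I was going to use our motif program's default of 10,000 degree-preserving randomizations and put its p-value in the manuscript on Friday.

A lone p-value could overstate your evidence by many orders of magnitude, because edge switching can keep revisiting similar networks. It might also describe concentration, the bi-fans' fraction of all connected four-node subgraphs, which can be enriched when their count is not.

Today, choose your statistic, check the program's, and arrange to output both. Next, start four or more runs from different seeds, retaining per-network counts. Overlay the histograms and compare means, standard deviations and verdicts. Should they diverge, raise the switching before and between samples. On Friday, report the range, calling significance unresolved if they still diverge.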